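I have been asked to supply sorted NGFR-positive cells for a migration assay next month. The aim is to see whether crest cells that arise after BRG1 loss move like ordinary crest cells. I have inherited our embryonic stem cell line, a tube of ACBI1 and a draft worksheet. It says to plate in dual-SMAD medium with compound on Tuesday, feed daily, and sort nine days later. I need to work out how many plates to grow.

Plate numbers depend on crest yield, and this schedule may give me almost none. On Tuesday the cells would meet the cue with BRG1 still present. Even rapid degradation could come too late, whether through residual protein or slow chromatin changes.

So I will start 0.5 µM ACBI1 on Monday, 24 hours ahead, in pluripotency medium, with matched DMSO wells. On Tuesday I will check BRG1 loss and retained OCT4 and NANOG.

That timing comes from a single line, so I need a pilot. It will compare continuous treatment with starts on days 0 through 3, and separately with Monday starts washed out on days 0 through 3. I expect washout on day 2 or 3 to preserve yield. It should also let BRG1 recover before the migration assay, which I will verify.

I will count NGFR-positive, SOX2/PAX6 double-negative cells, expecting a minority, then divide the number needed by the recoverable yield per plate. Attributing anything to BRG1 will also require SMARCA4 knockdown, because ACBI1 degrades SMARCA2 and PBRM1 too.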